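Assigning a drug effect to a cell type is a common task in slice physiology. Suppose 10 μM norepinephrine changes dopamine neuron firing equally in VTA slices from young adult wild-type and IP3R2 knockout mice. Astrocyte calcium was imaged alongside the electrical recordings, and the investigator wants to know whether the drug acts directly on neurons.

VTA astrocytes can release stored calcium without IP3R2. Most knockout somata may sustain a rise about one third the size of wild-type oscillations, so preserved firing effects cannot exclude astrocytes. Because this rests on little evidence, check it locally.

Confirm wild-type calcium responses first, as they range from nearly universal to absent across laboratories, for unknown reasons. Then compute (F − F0)/F0 against a pre-drug baseline and compare height, area and shape over the minute after onset. If knockouts retain a signal, test astrocyte involvement by knocking down their adrenergic receptors selectively.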